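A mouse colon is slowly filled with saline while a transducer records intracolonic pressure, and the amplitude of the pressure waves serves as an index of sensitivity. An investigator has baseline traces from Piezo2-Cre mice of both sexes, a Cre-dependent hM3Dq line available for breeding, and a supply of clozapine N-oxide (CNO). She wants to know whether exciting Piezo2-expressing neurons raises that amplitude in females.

A neuron responds if it carries hM3Dq and CNO reaches it. Crossing the lines puts the receptor throughout the Piezo2 lineage, so each injection produces both the colonic signal and effects elsewhere, probably including activation of lung afferents.

Usable data require a dose that affects the colon and spares breathing. In females, none is established. The 1–3 mg/kg that males tolerate is lethal, anything above roughly 0.01 mg/kg causes dyspnea, and intrathecal delivery also impairs breathing.

Since controlling the drug fails, control the receptor's location:

1. Use Piezo2-Cre mice without the hM3Dq allele.
2. Inject retrograde AAV-hSyn-DIO-hM3Dq-mCherry into the colonic wall. Expression now requires both Cre and a colonic projection.
3. After two months, record a baseline, give 2 mg/kg CNO intraperitoneally, and record within one to two hours, watching breathing.
4. Confirm mCherry in T13–L2 and L6 ganglia, but not L4.

A flat female response could reflect biology or technical failure, so include males as positive controls and test the sex-by-treatment interaction. The evidence is limited, so pilot first.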